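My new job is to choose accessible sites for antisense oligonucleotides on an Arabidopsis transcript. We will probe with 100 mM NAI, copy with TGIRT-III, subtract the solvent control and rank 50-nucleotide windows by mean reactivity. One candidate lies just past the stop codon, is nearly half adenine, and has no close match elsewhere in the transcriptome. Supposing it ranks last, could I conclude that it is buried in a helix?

A ranking assumes that every entry is scored on equal terms, yet these entries are built from different proportions of four ingredients. If one ingredient yields less signal, anything rich in it sinks down the list, whatever its true condition. Averaging smooths out random scatter but leaves that penalty intact.

My candidate's score leans heavily on adenine. From other SHAPE protocols I would have counted that as an advantage, but with NAI and TGIRT-III, adenine can show the smallest rise in mutation rate. The reason is unsettled, though the enzyme may often fail to turn its adducts into mutations. I could end up discarding an open, unique target.

So last place alone would not establish a helix. I will keep positions with at least 1,000 reads in treated and control libraries, and see whether adenines known to be exposed and unpaired in ribosomal RNA also respond weakly. Then I will rank every window again without its adenines. If the candidate stays at the bottom, pairing becomes more credible. If it climbs, it stays on my list for direct testing.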